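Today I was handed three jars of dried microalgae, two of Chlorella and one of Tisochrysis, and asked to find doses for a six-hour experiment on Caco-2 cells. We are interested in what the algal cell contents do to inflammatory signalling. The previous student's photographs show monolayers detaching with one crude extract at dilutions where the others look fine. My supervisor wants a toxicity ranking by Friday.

Diluting those extracts might just rank their growth-medium residues, which even freshwater algae carry. I will wash every powder first, suspending it gently at 10% w/v in isotonic medium and pelleting slowly, twice. Only then will I restore the volume and homogenise cold. Tolerance could double or rise by orders of magnitude, so I will titrate each beside its unwashed counterpart for six hours and dose at half the washed limit. Salts are merely suspected, so I will also test the washes for toxicity and for leaked protein and pigment.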